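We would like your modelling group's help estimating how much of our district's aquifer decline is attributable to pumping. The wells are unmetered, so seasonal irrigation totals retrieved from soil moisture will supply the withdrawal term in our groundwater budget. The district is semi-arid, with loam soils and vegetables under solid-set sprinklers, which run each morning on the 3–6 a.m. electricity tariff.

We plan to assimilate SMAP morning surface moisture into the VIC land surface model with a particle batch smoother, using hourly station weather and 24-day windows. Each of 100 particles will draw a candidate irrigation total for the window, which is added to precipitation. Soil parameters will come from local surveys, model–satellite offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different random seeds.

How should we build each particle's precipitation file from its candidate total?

Your sprinklers stop at about 6 a.m., just when SMAP makes its morning pass, so the satellite sees the fields at their wettest. That makes me wary of the simple option of spreading each total evenly over all hours.

Suppose the true total is 144 mm per window, or 6 mm a day. Delivered to the top 5 cm of soil, that could raise volumetric moisture by as much as 0.12 before drainage, against a retrieval error of around 0.04. An even spread would supply only 0.75 mm in those same three hours, with much of the rest arriving during daytime evaporation. A particle with the correct total would then look too dry at overpass, and I would expect the smoother to favour larger totals, overstating pumping, though results on this timing effect differ between groups. Watering every few days would also mislead, by creating drying cycles your fields don't have.

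Neither planned check would expose this. The unirrigated land has no irrigation timing to get wrong, and new seeds would repeat the same bias.

I see little risk in concentrating the water into its real hours. The resulting 2 mm an hour is well within what loam normally absorbs, and a 6 mm dose should seldom saturate the surface, so different totals should remain distinguishable. A hundred particles is also ample for one unknown, since a range of 0 to 300 mm is sampled about every 3 mm, finer than the ten or so overpasses in a window can resolve.

Area could matter much more. A SMAP footprint is roughly 40 km across, and if only a quarter is irrigated, confusing field depth with footprint depth would mean a fourfold error in the water applied.

I would divide each candidate total by 72 and add that amount to the station precipitation in each of the three hours from 3 to 6 a.m. on all 24 days, running VIC hourly. Put the tariff hours, weather and overpasses on one clock, since an hour's slip can misplace a third of the daily dose. Apply the water only to the irrigated fraction, averaging over the footprint before comparing with SMAP. I am confident in this schedule, though less sure how much bias it removes.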